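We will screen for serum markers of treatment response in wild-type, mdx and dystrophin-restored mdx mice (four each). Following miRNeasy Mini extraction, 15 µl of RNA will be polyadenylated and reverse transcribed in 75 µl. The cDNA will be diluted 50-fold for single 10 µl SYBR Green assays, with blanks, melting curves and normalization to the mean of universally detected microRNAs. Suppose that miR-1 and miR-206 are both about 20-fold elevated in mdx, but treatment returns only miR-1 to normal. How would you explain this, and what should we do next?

miR-1 and miR-206 share a seed and differ at only four nucleotides, so cross-amplification deserves a thought in a poly(A)-tailed SYBR assay, where specificity rests largely on the microRNA-specific primer. However, substantial cross-reaction would tend to make the two readouts move together. One returning to normal while the other stays about 20-fold elevated indicates that the assays are reporting different targets. Normalization cannot create the split either, because both are divided by the same value in each sample. A gap of roughly four cycles is also well beyond ordinary single-well noise, provided the signals are clear of the blanks and consistent across the four mice.

The biology offers a sensible explanation. miR-1 is abundant in mature muscle fibres and escapes when they are damaged, whereas miR-206 is enriched in differentiating myoblasts and regenerating fibres. Restoring dystrophin could reduce leakage while regeneration and maturation continue, although serum measurements alone cannot establish that mechanism.

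The most likely reading is therefore a real difference in response, with miR-1 tracking reduced fibre damage and miR-206 reflecting continuing regeneration. Take miR-1 forward as the response marker and confirm both in a larger, independent cohort with replicate assays. Include later time points, creatine kinase, muscle dystrophin and embryonic myosin staining to see whether miR-206 falls as regeneration subsides.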